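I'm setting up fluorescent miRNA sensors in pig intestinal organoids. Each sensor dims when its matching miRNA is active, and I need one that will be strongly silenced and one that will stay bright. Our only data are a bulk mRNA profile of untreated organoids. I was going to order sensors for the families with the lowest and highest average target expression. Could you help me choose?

Use the profile to choose the silenced sensor, and choose the bright one by direct measurement. Families with unusually high targets are not detectably less abundant than families whose targets match the background. Their targets often have long, GC-poor 3′UTRs, which may contribute to the high expression, although that link is only an association.

1. Collect conserved seed-match targets among your expressed genes as the background, and drop families with 50 or fewer.
2. Look for reduced log expression in each family with one-sided Welch and Wilcoxon rank sum tests, accepting p < 0.1.
3. Rank families by their target count below the background median divided by the count above, and accept roughly as many as each test did.
4. Take families accepted at least twice as candidates for silencing. Confirm them by RT-PCR, since this screen is only modestly accurate.
5. For the bright sensor, give raised and unshifted families equal consideration. Either group can hide an abundant miRNA, so assay several families, covering their individual members, and pick one that measures low.

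Finally, compare both sensors with versions carrying mutated binding sites.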